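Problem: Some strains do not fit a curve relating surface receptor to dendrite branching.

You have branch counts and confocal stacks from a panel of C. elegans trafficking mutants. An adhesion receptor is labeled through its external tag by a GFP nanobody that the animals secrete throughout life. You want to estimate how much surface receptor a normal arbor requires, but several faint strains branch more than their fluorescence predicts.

Likely cause: The fluorescence axis may largely represent internalized receptor. Bound nanobody enters the cell and can stay visible long enough to outweigh surface label, even with quenching and proteolysis. A faint strain may have ample surface receptor and slow endocytosis.

The steady-state relationship is total = S(1 + kT), with surface signal S, internalization rate constant k, and internal fluorescence lifetime T. Trafficking mutations can change both k and T, so one conversion factor will not serve the whole panel.

Remedy: Suspend the fit until you know where the light originates.

1. Add a cytoplasmic red tag. Puncta lacking green are probably biosynthetic, and those with both colors indicate current or earlier surface exposure. Receptor without the external tag should give no green.
2. Make the deciding measurement in wild type by summing green within puncta and comparing it with diffuse green. Photobleach each pool using directly tagged receptor, expecting lateral recovery at the surface and little in isolated vesicles. Use AP-2 and RAB-7 overlap to distinguish immobile surface clusters from late endosomes.
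3. Tabulate intensity and puncta per micron for each genotype. A drop in both suggests impaired uptake.
4. Shift temperature-sensitive dynamin animals and controls together, then count each region. Loss of puncta supports endocytic origin, but persistence does not rule it out. For persistent puncta, confirm inhibition, inspect both colors and endosome markers, and try AP-2 loss.
5. Exclude weak expression and somatic retention using red, and check that each strain still secretes nanobody.
6. Reassess localization with an endogenous direct tag to avoid overexpression artifacts.

If internal signal dominates, refit against a surface-selective measurement, such as an extracellular pHluorin tag. If membrane signal dominates, the original axis may be usable. Internal dominance rests on limited, indirect evidence, so let your own measurements decide.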